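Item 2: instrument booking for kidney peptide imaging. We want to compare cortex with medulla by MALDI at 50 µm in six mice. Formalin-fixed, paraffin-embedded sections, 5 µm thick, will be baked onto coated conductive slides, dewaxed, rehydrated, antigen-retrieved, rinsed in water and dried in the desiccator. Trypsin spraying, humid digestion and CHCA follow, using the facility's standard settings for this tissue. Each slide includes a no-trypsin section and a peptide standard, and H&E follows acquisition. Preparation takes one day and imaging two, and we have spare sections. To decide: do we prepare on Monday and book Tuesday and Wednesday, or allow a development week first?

The facility's settings were established for this tissue, and the sequence described is the ordinary one for formalin-fixed, paraffin-embedded material. A development week would earn its place if the samples or the question departed from what that protocol normally handles, so that is what I am looking for.

Fixation cross-links proteins and wax obstructs extraction, which would defeat a method borrowed unchanged from frozen sections. Here dewaxing, retrieval and tryptic digestion address exactly those problems. The water rinse removes retrieval salts that could suppress ionisation, and drying gives the trypsin spray a consistent surface. Sections can lift during retrieval, but baking 5 µm sections onto coated slides is the usual protection, and there are spares.

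Peptides can spread during spraying and humid digestion, which would worry me if the aim were to distinguish neighbouring tubules or individual cells. Mouse cortex and medulla are on the scale of millimetres, so each spans many 50 µm pixels. Modest blurring at their boundary leaves ample interior to compare, and H&E on the imaged sections will locate the regions.

Time also looks reasonable. A kidney section of roughly 50 square millimetres gives 20,000 pixels, so six give about 120,000. Even at two pixels per second, that is around seventeen hours, leaving room within two days for control regions and setup. Slides waiting for the second day will be dry and matrix-coated, and because each mouse supplies both cortex and medulla, differences between slides or days largely cancel in the paired comparison.

If the signal disappoints, the controls already distinguish the main causes. A poor peptide standard points to the matrix or instrument, while a good standard with tissue resembling the no-trypsin section points to retrieval or digestion. An ordinary preparation failure remains possible, but it would cost a repeat with spare sections, whereas a development week would spend more time than that rehearsing the same procedure with no particular variable to optimise.

Prepare on Monday and book Tuesday and Wednesday.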